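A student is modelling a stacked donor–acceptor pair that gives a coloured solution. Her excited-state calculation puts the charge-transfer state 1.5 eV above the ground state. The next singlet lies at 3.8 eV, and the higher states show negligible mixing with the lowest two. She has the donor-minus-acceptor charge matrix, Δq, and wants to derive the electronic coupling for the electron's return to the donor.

The computed states are rotated mixtures of neutral and charge-transfer configurations. Diagonalizing Δq undoes that rotation, giving tan 2θ = 2Δq₁₂/(Δq₁₁ − Δq₂₂). For gap ΔE,

|V| = ½|ΔE sin 2θ| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Nearby local excitations can contaminate Δq₁₂ even for fairly pure states. A large gap multiplies that error, sometimes inflating recombination couplings 30- to 100-fold. Here the next state is 2.3 eV away and unmixed, so she should use this ordinary two-state formula. Evidence on the inflation is mixed, and including higher states lets her check.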